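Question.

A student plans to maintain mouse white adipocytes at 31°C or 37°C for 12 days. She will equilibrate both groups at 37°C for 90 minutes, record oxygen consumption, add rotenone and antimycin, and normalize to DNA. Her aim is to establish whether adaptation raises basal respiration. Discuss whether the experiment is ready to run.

Model answer. The design takes two differently adapted populations to a temperature familiar to just one. Such designs can understate the displaced population, provided that the difference being measured is sensitive to the move.

For these cells, the FCCP-stimulated maximum is sensitive. The adapted cells' advantage is clear at 31°C but can be lost at 37°C, through a limit not yet identified. Similar maxima at 37°C would thus be no evidence of unchanged capacity or depleted reserve.

The student, however, wants basal respiration, and its roughly 2.5-fold increase appears at either assay temperature. Her experiment is ready. She should run both groups together at 37°C, subtract each well's rotenone/antimycin-resistant rate from its initial rate, divide by DNA content, and report the difference as a change in basal respiration.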